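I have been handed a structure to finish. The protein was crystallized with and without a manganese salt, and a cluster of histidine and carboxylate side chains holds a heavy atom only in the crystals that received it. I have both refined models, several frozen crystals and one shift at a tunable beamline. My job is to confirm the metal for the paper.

Above all, I must collect across the zinc edge as well as the manganese edge. Nobody added zinc, but traces can outcompete manganese, even at a site that needs the salt to fill. A manganese jump alone would reassure me falsely, since it remains about threefold with half the site taken by zinc.

I'll begin with emission spectra of both kinds of crystal, excited near 12 keV. These list candidates without locating them. One crystal then gets low-dose passes at 6.50 and 6.60 keV for Mn, 9.60 and 9.70 keV for Zn, and either side of any other candidate's edge.

My anomalous maps must share phases and resolution. Because heights in σ depend on noise, I'll divide each site peak by the mean sulfur peak and multiply by sulfur's f″, which is 0.8 near Mn and 0.4 near Zn. Each edge's increase, divided by 3.4, roughly gives that element's occupancy.

If both increase, I'll report a mixed site. If the zinc data are poor, my assignment stays provisional. I don't know how often zinc intrudes, so I have to look.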